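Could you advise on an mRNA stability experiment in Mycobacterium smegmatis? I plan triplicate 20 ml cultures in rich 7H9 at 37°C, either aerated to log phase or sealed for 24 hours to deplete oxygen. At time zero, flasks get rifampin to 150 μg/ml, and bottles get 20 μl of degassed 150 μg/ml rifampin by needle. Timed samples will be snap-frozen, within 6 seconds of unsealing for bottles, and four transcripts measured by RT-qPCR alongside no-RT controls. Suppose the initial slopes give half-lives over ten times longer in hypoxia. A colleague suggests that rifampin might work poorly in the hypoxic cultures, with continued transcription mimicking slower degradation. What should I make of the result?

Your colleague's concern depends on whether transcription stops in the bottles, so the first thing to check is how much drug they receive. Adding 20 μl to 20 ml is a thousandfold dilution. A 150 μg/ml solution therefore gives 0.15 μg/ml, while the aerated flasks get 150 μg/ml.

M. smegmatis is naturally rather tolerant of rifampin, partly because it inactivates the drug by ADP-ribosylation. Inhibiting growth takes roughly several to tens of micrograms per millilitre, so 0.15 μg/ml will not produce a rapid transcriptional shutoff. Synthesis will keep replacing degraded mRNA, giving nearly flat curves and very long apparent half-lives even if degradation is unchanged. Fast freezing and no-RT controls cannot reveal this.

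Hypoxia may well stabilize mRNA, and nongrowing cells surviving rifampin does not mean that their RNA polymerase escapes inhibition. Here, however, oxygen status and dose change together, and the dose alone could produce the entire difference.

Check whether you meant a 150 mg/ml stock, since 20 μl of that, in degassed DMSO, gives the intended concentration. At matched doses, you can test shutoff directly by checking that rifampin blocks labelled uracil incorporation into RNA in sealed bottles.

As written, the result would not demonstrate stabilization. Continued transcription is expected because the bottles are underdosed a thousandfold, so run both conditions at a final 150 μg/ml before comparing half-lives.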